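Things that are supposedly switched off often keep working enough to affect a measurement.

In movement research, people learn to reach with a rotated cursor, and are occasionally told to stop aiming deliberately so that unconscious adaptation can be measured. Some aiming probably persists. Because they aim more on a second exposure, unconscious learning falsely appears to improve.

In protein production, a high-copy plasmid built for T7 RNA polymerase is presumed silent in bacteria without that enzyme. It can nevertheless yield more protein than the cell's native gene, possibly because the host's polymerase reads it.

The mechanisms differ, but each assumed zero probably contains real activity.

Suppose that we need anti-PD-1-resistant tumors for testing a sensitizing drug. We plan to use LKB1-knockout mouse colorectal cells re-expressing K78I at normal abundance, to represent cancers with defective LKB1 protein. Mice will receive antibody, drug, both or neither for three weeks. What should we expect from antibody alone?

This design also counts on a disabled part doing nothing, when a sensitive response could run on its remainder.

| Case | Supposed shutdown | Possible remainder | Consequence |
|---|---|---|---|
| Reaching | Instruction | Some aiming | Inflated learning |
| Plasmid | Missing polymerase | Host transcription | Unexpected protein |
| Tumor | K78I | Weak catalysis | Response to antibody |

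A responsive baseline would leave the drug little resistance to reverse, and a useful compound could be discarded.

Expect that response. Although K78I looks null for tumor growth, it reportedly retains about 10% activity, and it restores anti-PD-1 sensitivity and nearly wild-type transcription. These probably need only a little kinase activity.

Build the model with inactive D194A instead, and check its substrate phosphorylation against empty vector in an assay sensitive below 10%. The evidence that D194A resembles the knockout concerns transcription, so pilot antibody alone in D194A, wild-type and empty-vector tumors. Begin the drug experiment once D194A proves resistant.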